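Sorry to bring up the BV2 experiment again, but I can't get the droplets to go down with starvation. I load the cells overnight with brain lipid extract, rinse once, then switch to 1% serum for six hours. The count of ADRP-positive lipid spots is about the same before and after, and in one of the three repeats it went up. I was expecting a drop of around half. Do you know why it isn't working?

Most likely the cells are still making droplets during your chase. Brain extract sticks to cells and plastic, and material already in lysosomes keeps supplying lipid for hours. Wash three times with warm medium containing 0.5% fatty acid-free BSA, or replate, then allow several hours in normal medium before taking your baseline.

Six hours in 1% serum may also be too short and mild. The extract is rich in cholesterol, and stored cholesteryl ester clears slowly without an acceptor because it keeps being re-esterified. Try 24 hours with 50 µg/mL HDL. Starvation can itself generate droplets from lipid released by autophagy, so harsher starvation may backfire.

Counts can also hide a real decrease, because droplets shrink before they disappear and small new ones form. Reanalyse your existing images for total ADRP-positive droplet area per cell first. One upward repeat out of three could easily be noise.

Next time, sample at 0, 6 and 24 hours, comparing thorough washing alone, added HDL, and added triacsin C at about 1 to 2 µM to limit re-esterification, watching for toxicity. A drop with HDL points to missing efflux, while a drop only with triacsin suggests refilling. Include oleate-loaded cells as a control. If those clear and the extract-loaded cells don't, slow clearance is probably real biology, but check for LAMP2 rings around the remaining spots in single confocal slices before calling them droplets. ADRP can appear to ring lipid trapped in lysosomes in macrophages loaded with a cholesterol derivative, though this is unsettled and may not apply to BV2 cells.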